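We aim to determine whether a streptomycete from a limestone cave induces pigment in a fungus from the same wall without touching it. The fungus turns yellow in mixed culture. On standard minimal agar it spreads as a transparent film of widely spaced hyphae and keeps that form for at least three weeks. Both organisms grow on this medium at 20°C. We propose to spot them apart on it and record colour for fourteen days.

The visibility of pigment induced across a gap depends on how thickly the responding fungus grows. Dense mycelium may barely change colour, possibly because each cell receives little inducer. When a fungus forms a mat on minimal medium, the remedy is to omit carbon and nitrogen from the bulk agar and feed each partner from a small plug. This fungus, however, remains a sparse film for longer than the experiment will last. There is no mat to prevent, so we will use uniform minimal agar as proposed.

1. We will spot standardised inocula at several separations, with independently prepared replicate plates at each distance.
2. Control plates from the same batch will carry each organism alone, to reveal spontaneous fungal colour or pigment released by the bacterium.
3. All plates will be held at 20°C and photographed daily under fixed lighting. We will record when colour first appears and when the colonies meet.
4. A scorer unaware of the treatments will assess cropped images of the near and far fungal margins. Induction will mean colour on the near margin before contact, with none on the far margin or in the fungus-only control.
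5. Because fine or buried hyphae are easily missed, positives will be repeated with the bacterium sealed in dialysis tubing. A fainter response is expected there.
6. We will extract equal agar squares from coloured and uncoloured regions and compare them by absorbance and LC-MS, using mixed-culture extract as the reference for the pigment.

We will report the proportion of positive plates at each separation. Colour that persists with the membrane in place will support a diffusible signal. An absence of colour will be reported as no detectable induction at a distance under these conditions. Neither outcome will establish what happens on the cave wall.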